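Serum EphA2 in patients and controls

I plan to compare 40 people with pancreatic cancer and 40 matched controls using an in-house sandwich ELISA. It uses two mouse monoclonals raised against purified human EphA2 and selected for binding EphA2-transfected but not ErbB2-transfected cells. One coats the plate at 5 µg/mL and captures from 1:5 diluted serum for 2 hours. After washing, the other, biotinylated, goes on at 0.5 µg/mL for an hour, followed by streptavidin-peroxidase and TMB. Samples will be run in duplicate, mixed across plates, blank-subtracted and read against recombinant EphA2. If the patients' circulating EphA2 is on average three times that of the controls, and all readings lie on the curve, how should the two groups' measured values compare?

The measured ratio will follow the true ratio if the assay responds proportionally to EphA2 and adds little unrelated signal. Selection on transfected cells favours antibodies against the native extracellular domain, which is the part shed into serum. A working standard curve shows that the pair can form a sandwich, and readings within it make saturation an unlikely source of compression.

Recognition of other EphA receptors deserves consideration, because the ErbB2 counterscreen does not exclude it. However, a relative would have to bind both monoclonals, and their extracellular sequences differ enough that sharing both epitopes is unlikely. If an unrelated signal in both groups equalled 10% of the control EphA2 level, the ratio would become 3.1/1.1, or about 2.8. It would have to equal the entire control level to reduce the ratio to 2. Nothing given suggests cross-reactivity on that scale.

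Human anti-mouse or other heterophilic antibodies could also bridge two mouse monoclonals. Strong interference generally affects occasional sera, so it is more likely to produce outliers than to erase a threefold group difference. Nonimmune mouse IgG in the diluent is an inexpensive precaution. Any proportional difference in recovery between serum and recombinant standard would alter absolute concentrations but cancel from the ratio.

The patients' measured values should therefore average about three times those of the controls, after interpolation from the curve and correction for dilution. Small shared backgrounds could bring the ratio slightly below three, and individual values may still overlap between groups.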